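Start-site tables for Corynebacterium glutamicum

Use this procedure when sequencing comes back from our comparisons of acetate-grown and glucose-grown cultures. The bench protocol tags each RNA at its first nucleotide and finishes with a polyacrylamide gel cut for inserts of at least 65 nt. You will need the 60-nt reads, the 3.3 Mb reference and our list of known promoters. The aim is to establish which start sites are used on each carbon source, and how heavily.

1. Plot where the 3′ adapter begins in the raw reads. Despite the gel cut, it can occur in about half of them, and end-to-end alignment would drop most of those.

2. Clip the adapter, log insert lengths and align clipped and unclipped reads. Preserve base one, since it is the measurement.

3. Unless adapter is rare and almost everything aligns, retry failures as exact 5′ prefixes, shortening by one base until each matches. This recovers starts that clipping missed.

4. Treat matches below about 14 nt as tentative, refining that limit with shuffled reads. Random hits for k bases in a genome of size G average 2G/4^k, already 0.4 at 12 nt.

5. Score 5′ bases by strand, assigning 1/n to each of n tied positions. Save unique-only scores to expose repeat artefacts.

6. Give full-length reads, adapter-confirmed short inserts and other prefixes separate columns. They can arise at different promoters, so their sum may misrepresent productive transcription.

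7. Verify that the extra alignments roughly equal the mappable adapter-bearing reads and cluster at known starts, as real recoveries should.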